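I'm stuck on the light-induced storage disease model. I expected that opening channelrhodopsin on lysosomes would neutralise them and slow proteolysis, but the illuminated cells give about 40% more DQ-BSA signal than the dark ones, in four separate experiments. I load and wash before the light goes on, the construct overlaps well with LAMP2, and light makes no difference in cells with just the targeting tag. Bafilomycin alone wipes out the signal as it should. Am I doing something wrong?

Probably not. Lysosomal ChR2 can acidify the lumen and increase proteolysis, despite conducting protons. In HEK293T cells, it raises pH only when the V-ATPase is blocked, though the direction needs checking in other cells. Your four experiments fit a real increase: loading before illumination largely excludes an uptake difference, the tag-only cells argue against a light artefact, and bafilomycin shows the signal depends on acidification.

The likely but unproven reason is that channelrhodopsin also conducts sodium and other cations, and letting those out can relieve the lumen-positive voltage that restrains the V-ATPase, so extra pumping outweighs the leak. Faster delivery of DQ-BSA from endosomes to lysosomes could contribute too, perhaps through calcium release and fusion. With hours of illumination, mTORC1 inhibition and TFEB activation could also increase degradative capacity.

I'd measure pH next, under the same illumination. Load pHrodo Red and Alexa Fluor 647 dextrans overnight, chase for three to four hours, and calibrate their ratio with 10 µM each of nigericin and monensin in high-potassium buffers. If your construct is red, use a ratiometric dye that avoids that channel, bearing in mind that blue excitation will open the opsin. A fall in pH that reverses under bafilomycin implicates the pump. If pH holds steady, chase the DQ-BSA for an extra hour or two before illuminating, which should shrink a delivery effect. Include a pH-insensitive dextran to normalise for cargo load. If the increase persists, look for nuclear TFEB and higher cathepsin levels.

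For the storage model, though, this construct is pushing the wrong way, and I wouldn't count on more light reversing it. Switch to the lysosome-targeted chloride pump NpHR3.0, a halorhodopsin, which raises pH and slows proteolysis under 594 nm light without inhibitors. For runs of up to six hours, start with 80 ms pulses at 5 Hz and about 2 mW/cm². An inward proton pump such as a xenorhodopsin is another option. Confirm that pH rises and stays up, DQ-BSA signal falls and the cells stay healthy before going longer, as storage will probably take a day or more to build. Low-dose bafilomycin, around 10 nM, gives you a benchmark and a fallback.

Keep the channelrhodopsin line, too. A light-controlled boost in degradation could make a useful rescue experiment in cells that already have a storage defect, provided their V-ATPase works.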